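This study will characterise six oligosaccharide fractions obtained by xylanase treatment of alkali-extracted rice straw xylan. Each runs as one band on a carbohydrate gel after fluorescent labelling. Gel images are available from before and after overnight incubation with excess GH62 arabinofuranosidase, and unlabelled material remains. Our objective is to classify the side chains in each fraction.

No fraction will be scored as lacking arabinose from the existing gels. Arabinose can survive exhaustive GH62 treatment when the next xylose carries arabinose or glucuronic acid, yet remain removable by GH51.

We will list each candidate side chain's linkage, cap and neighbours, then digest separate aliquots with GH62 and GH51. An isolated-arabinose substrate will verify activity. Shifts will be scored against undigested lanes, because branching alters mobility.

- Cleavage by both enzymes will suggest isolated arabinose.
- Cleavage by GH51 only will suggest arabinose beside another substituted xylose.
- Cleavage by neither will suggest absent or capped arabinose. We will follow up with a GH3 known to remove xylose caps, recognising that crowding might also hinder it.

Fully debranched products must comigrate with linear standards. Positions and linkages will be assigned by tandem mass spectrometry or NMR.

Support for this scheme is narrow, and laboratories differ in their findings. We will therefore test both enzymes on known isolated and adjacent substitutions before classifying any unknown.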